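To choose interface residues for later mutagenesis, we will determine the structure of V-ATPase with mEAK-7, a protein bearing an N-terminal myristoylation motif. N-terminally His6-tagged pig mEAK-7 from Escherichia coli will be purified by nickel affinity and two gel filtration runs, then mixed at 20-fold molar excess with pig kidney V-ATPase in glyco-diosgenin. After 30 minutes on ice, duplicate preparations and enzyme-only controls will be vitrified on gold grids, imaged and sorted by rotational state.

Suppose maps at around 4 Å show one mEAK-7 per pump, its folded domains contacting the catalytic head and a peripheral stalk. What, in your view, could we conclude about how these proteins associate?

Mixing a bacterially expressed partner with a purified complex works best for soluble proteins whose binding surfaces need neither modification nor a bilayer. Your mEAK-7 departs from that in one respect: E. coli lacks N-myristoyltransferase, and the N-terminal tag would block the required glycine anyway. The detergent micelle also offers little membrane to anchor in.

For that to mislead your mutagenesis, the lipid would have to determine where the folded domains dock. A myristoyl group on a flexible terminus more usually raises the local concentration at a membrane. The contacts you describe are between folded domains and parts of the pump outside the bilayer, and they form without the lipid. Its absence could weaken recruitment or hide an extra anchor, but is unlikely to create this interface.

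The 20-fold excess could also populate a weak site. However, nonspecific sticking would rarely give one consistently oriented copy, bridging two parts of the pump and resolved to 4 Å. The excess mainly prevents you from inferring affinity or cellular occupancy.

With that density absent from the enzyme-only controls, you could conclude that mEAK-7 binds directly, one copy per pump in the resolved classes, through contacts with the catalytic head and a peripheral stalk, and that myristoylation is unnecessary for binding under these conditions. Whether the native N-terminus also engages the membrane remains open. The map is a sound basis for mutagenesis: favour conserved interface residues with clear density, since individual side-chain interactions are tentative at 4 Å, and keep the N-terminus native when testing mutants in cells.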